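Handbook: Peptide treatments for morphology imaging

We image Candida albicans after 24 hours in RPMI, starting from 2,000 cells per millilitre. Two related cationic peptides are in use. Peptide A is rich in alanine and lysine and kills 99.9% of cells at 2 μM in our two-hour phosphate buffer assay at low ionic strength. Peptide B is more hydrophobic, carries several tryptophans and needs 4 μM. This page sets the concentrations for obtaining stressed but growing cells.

1. Convert each peptide separately. A blanket tenfold increase for salt could stop growth entirely with B.
2. Start B at 1 to 2 μM, below its buffer killing concentration. It probably tolerates salt, and fewer cells, longer exposure and a milder endpoint can cancel its small penalty.
3. Start A at 16 to 30 μM, or 8 to 15 times its buffer value, because salt probably weakens it severely.
4. Run twofold dilutions alongside, because these guesses rest on little evidence. Image cultures with substantial but reduced growth and mostly intact membranes.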